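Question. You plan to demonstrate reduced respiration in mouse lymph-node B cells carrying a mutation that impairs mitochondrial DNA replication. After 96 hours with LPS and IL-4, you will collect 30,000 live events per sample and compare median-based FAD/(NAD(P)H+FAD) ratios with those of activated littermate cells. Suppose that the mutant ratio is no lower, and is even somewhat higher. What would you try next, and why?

Model answer. The expectation of a lower ratio extrapolates from an immediate response to a long-established state. Such extrapolations are unsafe in living systems, because a sustained perturbation can change both the pathways in use and the quantity of the molecule being measured.

In this experiment, the mutation is present throughout activation, when NAD(P)H normally increases. Mutants can remain close to resting NAD(P)H, with similar or greater FAD, and so have a higher ratio while consuming less oxygen. Succinate dehydrogenase, which is encoded entirely in the nucleus, might contribute to the FAD signal, but this is unproven. Concluding that respiration is intact could therefore miss a real defect. Since laboratories disagree about the reversal, it must be tested rather than assumed.

I would repeat the comparison with resting cells of each genotype and inspect the channels separately, looking for a missing activation gain. I would equilibrate aliquots for 45–60 minutes with and without glucose, since mutants relying on glycolysis may be more sensitive to its supply. After a baseline, I would add oligomycin, titrated around 10 µM, and read until stable. Controls should accumulate NAD(P)H, and about 5 µM FCCP should reverse that rise. A nearly flat oligomycin response in the high-ratio mutants would suggest defective respiration, which I would confirm by respirometry.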